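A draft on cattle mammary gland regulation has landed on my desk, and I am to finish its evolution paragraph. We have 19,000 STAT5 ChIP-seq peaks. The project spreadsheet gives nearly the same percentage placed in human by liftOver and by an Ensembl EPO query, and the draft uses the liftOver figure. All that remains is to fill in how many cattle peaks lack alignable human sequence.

The spreadsheet compares totals, and nobody has compared peak IDs. Two independently built alignments can place equal numbers while missing different regions, because their anchoring and filtering differ. Either failure count alone probably overstates what I need.

First I'll confirm that the assemblies match, that liftOver used minMatch 0.1, and that EPO success meant at least one cattle base aligned to an actual human base. Then I'll join the outputs by ID. With A placed by liftOver, B by EPO and C by both, my fraction is 1 − (A + B − C)/19,000. Only double failures count, and the paragraph will call them "not alignable by either method."

At human-to-mouse distances the group can shrink by something like half, but the evidence is sparse and may not carry over to cattle. My own table of shared, single-source and unplaced peaks will settle that. To guard against false rescues, I'll compare coordinates for shared placements, look at gene order around some single-source peaks, and recalculate with a tougher aligned-base cutoff.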